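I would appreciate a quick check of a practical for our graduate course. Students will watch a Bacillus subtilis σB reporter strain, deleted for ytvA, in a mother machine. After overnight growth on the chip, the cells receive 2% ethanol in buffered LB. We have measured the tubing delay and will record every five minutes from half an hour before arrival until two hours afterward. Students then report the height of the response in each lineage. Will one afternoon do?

Yes, one afternoon will do. Long sessions become necessary with a slow, indirect inducer such as mycophenolic acid, where 60 µg/ml takes about 190 minutes to reach half-maximal signal and scoring must wait for the plateau. Your inducer is 2% ethanol, which triggers σB promptly and transiently without any wait for nucleotide pools to drain. Your recording covers that early response, and you have allowed for the tubing. Run the practical as written, and have the students report each lineage's peak fluorescence minus its average before the ethanol arrived.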